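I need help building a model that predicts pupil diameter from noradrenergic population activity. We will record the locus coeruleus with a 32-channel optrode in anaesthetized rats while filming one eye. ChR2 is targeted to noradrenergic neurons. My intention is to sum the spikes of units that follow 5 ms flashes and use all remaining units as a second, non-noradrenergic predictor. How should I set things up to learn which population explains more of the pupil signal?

Change how you assign units before fitting anything. In rat locus coeruleus, some opsin-expressing cells respond too slowly to follow a 5 ms flash. Your rule would put them in the comparison population, which could then get credit for a noradrenergic signal. A rough estimate, based on few cells, is that brief-pulse rules miss a third to a half of the units that light excites.

First, establish with dopamine β-hydroxylase staining that the opsin is restricted to noradrenergic cells. During recording, look for spontaneously active units with large spikes at least 1 ms wide.

Next comes the essential addition. Give 1 s pulses at 445 nm, with 20 mW as a starting power, and mark every unit whose rate climbs above baseline. Follow with 5–100 ms pulses to assess locking, and log the length each unit requires. Locked units have good evidence of tagging. Those needing longer light are provisionally tagged, since gap junctions, circuit effects or heating could also raise firing.

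Labs get differing results here, so check in slices from your preparation that long pulses excite labelled cells without exciting unlabelled neighbours. If the neighbours are excited too, give slow responders their own predictor and report them separately.

For the model, use periods without light stimulation. Bin each population's spikes, regress pupil diameter on the preceding bins, and evaluate predictions on held-out stretches of recording. Subsample to equal unit counts so that the larger group has no automatic advantage.

I expect only labelled cells to be excited in your slices. On that result, pool the locked and slow units as your noradrenergic predictor, and compare it with a second predictor built from units that even 1 s of light fails to excite.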